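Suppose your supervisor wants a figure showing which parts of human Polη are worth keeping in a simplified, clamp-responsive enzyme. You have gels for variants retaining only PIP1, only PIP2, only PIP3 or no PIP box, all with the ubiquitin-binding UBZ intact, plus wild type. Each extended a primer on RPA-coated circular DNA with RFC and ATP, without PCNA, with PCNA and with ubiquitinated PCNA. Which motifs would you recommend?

Begin by giving every variant its own baseline. Take the fraction of primers extended past a chosen length with each clamp, and divide by that variant's fraction without PCNA.

Now, where does an enzyme with no PIP boxes sit? You might say at one, or a little higher with ubiquitin. It sits below one with both clamps, apparently because loading a clamp hinders access to the primer end. If its basal activity is normal and wild type is stimulated, keep those data. Discard them, or treat them as "no effect", and you distort the whole comparison.

Against that floor, the marginal increase that PIP1 or PIP3 gives with plain PCNA matters, because the box has overcome an obstacle. Ubiquitin then raises extension further. PIP2 alone leaves the enzyme inhibited by PCNA and only slightly stimulated by ubiquitinated PCNA. The UBZ needs at least one box to stimulate.

So recommend an internal box plus the UBZ, and confirm with replicates, since the evidence is thin. Restrict that advice to the test tube. In cells, PIP2 plus the UBZ restores UV survival almost fully.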